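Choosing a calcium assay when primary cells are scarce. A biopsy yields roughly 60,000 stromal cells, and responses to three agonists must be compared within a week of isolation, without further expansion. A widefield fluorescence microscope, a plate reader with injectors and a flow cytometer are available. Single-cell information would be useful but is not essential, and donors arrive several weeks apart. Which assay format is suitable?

Widefield imaging is the best fit, because it needs the fewest cells and shows whether an agonist changes response size or the fraction responding.

Seed about 4,000 cells per well in a coated, half-area 96-well imaging plate, or as small drops on coverslips. Three agonists plus vehicle in triplicate use 48,000 cells, leaving a few spare wells. After two or three days, load with 2 µM Fura-2 AM for 30 to 40 minutes, wash, and rest for 20 minutes. Fura-2 ratios compare well across donors imaged weeks apart, but Fluo-4 will do if 340/380 nm excitation is unavailable.

Record every one to two seconds, taking a minute of baseline, then one near-maximal agonist dose per well to avoid cross-desensitization, and finally ionomycin. Keep culture day and settings fixed, test every agonist on every donor, and treat the donor as the replicate.

The plate reader is better if dose responses matter most and it can inject into 384-well plates, although 60,000 cells still give only about 20 wells. Flow cytometry suits mixed populations that need marker gating, but it consumes more cells and requires detachment.

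Rehearse on a fibroblast line first, and freeze single-use agonist aliquots for the whole study.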